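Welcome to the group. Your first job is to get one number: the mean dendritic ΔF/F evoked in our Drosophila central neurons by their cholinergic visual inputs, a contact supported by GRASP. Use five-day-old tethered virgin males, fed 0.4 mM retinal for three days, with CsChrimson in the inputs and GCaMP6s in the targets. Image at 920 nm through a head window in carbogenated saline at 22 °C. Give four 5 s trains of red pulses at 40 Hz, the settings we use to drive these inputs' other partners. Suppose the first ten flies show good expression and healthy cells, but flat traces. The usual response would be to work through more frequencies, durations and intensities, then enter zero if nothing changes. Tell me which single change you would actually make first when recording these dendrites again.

A flat trace could mean that the inputs never fired, but they express well, the flies have had retinal, and these trains drive their other partners. GCaMP6s should also accumulate a signal over 200 pulses, so weak drive and an insensitive indicator are poor first suspects. GRASP doesn't guarantee a functional synapse, which leaves zero possible, but I wouldn't enter it yet.

Could there be too much drive? The 920 nm beam can excite CsChrimson, raising the baseline or depressing release before the red light comes on. That is worth remembering, but you describe no bright baseline or rise at scan onset. Depression during the 40 Hz train should still leave an initial response, and there isn't one.

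What concerns me more is what else the train recruits. Stronger stimulation releases more acetylcholine onto your dendrites, but firing a whole visual population together can also engage inhibitory neurons that converge on those dendrites or on the input terminals. Since these settings already work elsewhere, more light or longer trains may add as much inhibition as excitation, while weaker stimulation may lose both. A shunted dendrite admits little calcium, and GCaMP reports inhibition poorly from a low baseline. The entire sweep could therefore stay flat despite a real connection.

That makes removing inhibition more informative than adjusting the stimulus. Picrotoxin blocks GABA-gated chloride channels and, at higher concentrations, glutamate-gated ones, while leaving cholinergic excitation available. Masking is only my inference, but I am moderately confident that it is the best explanation to test first.

I would add picrotoxin to the saline, at a typical 100 µM, and record the same dendrites before and after with the stimulus unchanged. Treat flies lacking CsChrimson the same way, because disinhibition could expose a visual response to the red light itself. Report the resulting ΔF/F as measured under picrotoxin, beside the saline value.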